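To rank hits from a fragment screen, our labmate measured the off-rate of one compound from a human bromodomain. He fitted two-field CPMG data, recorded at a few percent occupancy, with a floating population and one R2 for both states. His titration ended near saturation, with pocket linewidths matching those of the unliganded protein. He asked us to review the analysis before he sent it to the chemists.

The pocket lines are narrow in the saturated protein, which supports his choice of model. Had they stayed broad, exchange among bound poses might have raised the bound R2, causing his fit to understate the population and overstate Kd. His spectra show no such broadening, so he should keep the fit. He can make the usual check that (1 − pB)(L/pB − P) agrees with the titration Kd, where pB is the fitted bound fraction and L and P are total fragment and site concentrations, and then send the chemists koff = (1 − pB)kex.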